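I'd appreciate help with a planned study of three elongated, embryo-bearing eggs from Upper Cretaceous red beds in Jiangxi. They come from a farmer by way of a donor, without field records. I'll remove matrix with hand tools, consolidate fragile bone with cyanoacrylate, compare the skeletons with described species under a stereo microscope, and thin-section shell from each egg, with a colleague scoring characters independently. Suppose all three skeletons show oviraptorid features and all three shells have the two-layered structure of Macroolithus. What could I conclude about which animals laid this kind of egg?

You could conclude that oviraptorids laid Macroolithus eggs of this kind. An embryo inside its shell identifies the layer far more directly than an adult lying nearby, and you would have three examples.

Without field records, I did wonder whether bones and eggs could have been assembled for sale. However, that would require fitting embryonic skeletons inside three shells with no glue, filler or break in the matrix showing as you prepare them under magnification, which is very unlikely. The missing records mainly limit what you can say about locality and horizon.

Keep the identification at family level unless the bones support more, since several related species could lay similar eggs.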